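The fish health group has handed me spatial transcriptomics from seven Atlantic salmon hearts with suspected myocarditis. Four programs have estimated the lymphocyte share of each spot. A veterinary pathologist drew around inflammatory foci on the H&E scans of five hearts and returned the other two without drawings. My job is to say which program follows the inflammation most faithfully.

My first impulse is to score everything outside the drawings as uninflamed. But a reader can pass over an entire dense focus, and any program that detects it then loses points. If only half the inflamed spots were drawn, even a flawless program would get an average precision near 0.5. So undrawn tissue is unverified in all seven hearts, including the two blank ones, and I need to check it before ranking.

I will start by plotting the expression-only estimates next to an image-based lymphocyte map, averaged per spot by pixel overlap. That classifier has to cope with fish, whose red cells are nucleated. Undrawn patches that are high on both maps are suspect.

For each heart and program, I will take undrawn spots above Q3 + 1.5 × IQR of the predicted proportions, then pool them so that no program is favored. I will add equally many random other spots, plus spots from drawn foci.

The step that matters most is getting a second pathologist to grade shuffled, spot-sized crops without knowing their groups or predictions. I will begin with about 100, coded 1 for low, 2 for middle and 3 for high infiltration. A one-sided rank-sum test will ask whether candidates exceed random spots. If they do, and resemble the drawn foci, that indicates omissions, though a nonsignificant difference from the foci won't prove equivalence. If they resemble random tissue, they are probably false calls, perhaps from diffusing transcripts.

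I am deciding now that grade 3 counts as positive. I will score with the original labels, with only reviewed spots corrected, and with disputed spots dropped. If the order changes, the comparison is unresolved. Without a reviewer, I can flag hearts and report the exclusion scores, but cannot relabel from predictions.

Support for this check is thin, and I don't know how often salmon foci get overlooked. It won't reveal foci that every program misses, and image-based tools may share the reader's mistakes, so I will ask about an independent marker stain.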